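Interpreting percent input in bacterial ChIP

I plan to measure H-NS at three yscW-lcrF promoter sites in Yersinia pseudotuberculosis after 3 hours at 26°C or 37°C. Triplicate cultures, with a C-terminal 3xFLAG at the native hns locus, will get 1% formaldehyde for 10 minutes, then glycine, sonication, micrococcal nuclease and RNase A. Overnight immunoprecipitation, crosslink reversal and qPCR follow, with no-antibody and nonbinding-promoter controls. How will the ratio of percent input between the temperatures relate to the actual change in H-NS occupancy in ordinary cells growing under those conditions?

Formaldehyde captures a fraction of the H-NS bound to DNA, and the antibody recovers a fraction of those complexes. Percent input is therefore roughly occupancy per DNA copy multiplied by a capture efficiency, plus background. When you compare the same site between conditions, that efficiency largely cancels. Input normalisation also accounts for any rise in virulence plasmid copy number at 37°C.

Could the tag make H-NS behave differently from the native protein? To distort the ratio, it would have to alter how binding responds to temperature, since an equal proportional loss at both temperatures cancels. A tag of about 3 kDa, placed at the opposite end from the oligomerisation region and expressed from the native locus, is unlikely to do much of that. Yersinia also tolerates loss of H-NS very poorly, so a seriously impaired sole copy should be evident as poor growth.

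Your ratio should therefore be a reasonable estimate of the relative change in occupancy in ordinary cells. Fix both sets at the same temperature, since faster crosslinking at 37°C would tend to understate a loss of binding. With signals well above both controls, a 37°C/26°C ratio of 0.3 would mean roughly threefold less H-NS per promoter copy, averaged over the population. It will not give the absolute fraction of promoters bound, and sites within a fragment length of each other will share signal.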